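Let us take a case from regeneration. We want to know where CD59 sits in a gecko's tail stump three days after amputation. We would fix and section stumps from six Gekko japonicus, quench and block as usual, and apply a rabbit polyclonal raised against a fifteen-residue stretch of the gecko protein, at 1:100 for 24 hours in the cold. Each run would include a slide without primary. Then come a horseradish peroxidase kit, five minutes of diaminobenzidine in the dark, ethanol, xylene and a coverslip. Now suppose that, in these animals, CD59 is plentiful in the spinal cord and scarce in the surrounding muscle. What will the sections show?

We expect a brown spinal cord surrounded by pale muscle. Where CD59 is plentiful, more antibody binds, more peroxidase is recruited and more diaminobenzidine is deposited. The product is insoluble, so it stays in place through ethanol and xylene.

Could something other than CD59 turn the tissue brown and spoil that picture? A three-day stump contains blood and inflammatory cells with their own peroxidase activity, and damaged tissue can hold on to detection reagents. We have quenched and blocked, however, and any remaining signal from those sources would also appear on the slide without primary. That slide cannot tell us whether the primary itself binds another protein, which would matter if we were trying to establish an unknown distribution from staining alone. Here we are given the distribution, and to erase the contrast, unwanted binding in muscle would have to rival specific binding to an abundant target in the cord. Nothing about this antibody or tissue gives us reason to expect that. Ordinary background would add a faint tint, perhaps a little darker along the wound edge, while leaving the difference easy to see.

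The first reading therefore holds. Across the six animals, we should see strong brown staining in the spinal cord, weak or no staining in the surrounding muscle, and essentially blank sections where the primary was omitted.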